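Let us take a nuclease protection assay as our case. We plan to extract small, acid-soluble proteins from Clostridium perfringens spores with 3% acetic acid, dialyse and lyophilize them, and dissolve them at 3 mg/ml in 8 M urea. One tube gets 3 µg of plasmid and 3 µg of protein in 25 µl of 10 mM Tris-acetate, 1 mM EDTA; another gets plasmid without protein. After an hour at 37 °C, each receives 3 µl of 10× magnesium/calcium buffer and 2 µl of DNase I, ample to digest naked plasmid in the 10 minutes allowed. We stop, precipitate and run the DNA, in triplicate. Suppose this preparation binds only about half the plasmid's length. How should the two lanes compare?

Let's follow the plasmid. It first meets 1 µl of protein stock, bringing urea to about 0.3 M. That is unlikely to disrupt binding, and these proteins fold on contacting DNA anyway. We are left with half the length coated and half exposed.

Now we add DNase. Could half the plasmids survive whole? That would require the protein to coat some circles completely while ignoring others. Binding is cooperative, but patches along each molecule are much likelier, and any accessible gap gets cut. The bare stretches become tiny oligonucleotides, while the coated stretches survive as fragments, with some trimming as protein exchanges.

Next we precipitate. We lose the smallest pieces, but protected runs of tens to hundreds of base pairs or more should largely come down. Bound protein could hold them in the well, so we include SDS in the stop solution, and we avoid running short fragments off the gel.

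We should see an essentially empty lane without protein. With protein, we expect a smear of fragments running below the intact plasmid, containing up to roughly half the input, or 1.5 µg, with little or no full-length band. That smear is our evidence of protection.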